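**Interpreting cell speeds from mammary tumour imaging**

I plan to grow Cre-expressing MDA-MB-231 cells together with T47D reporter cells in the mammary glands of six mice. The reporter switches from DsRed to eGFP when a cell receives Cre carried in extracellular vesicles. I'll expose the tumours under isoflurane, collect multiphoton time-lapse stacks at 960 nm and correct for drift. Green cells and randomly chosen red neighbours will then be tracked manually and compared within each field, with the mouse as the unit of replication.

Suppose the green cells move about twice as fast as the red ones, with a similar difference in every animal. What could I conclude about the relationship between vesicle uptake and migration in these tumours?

Comparing neighbours within a field cancels a good deal, since both colours share the anaesthesia, temperature, local matrix and proximity to donors. Residual drift adds apparent movement to both, which would tend to shrink a speed ratio. What matters is whatever still differs between them.

The obvious difference is the fluorescent protein. DsRed can aggregate and burden cells, so losing it might help them move. But it would have to halve their speed to explain your result, which is implausible in a stable line that grows well enough to form tumours. Unequal brightness could also affect tracking, but 960 nm excites both proteins, and small errors in locating a cell won't produce a twofold difference in clearly resolved movements.

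The other difference is that cells aren't randomly assigned to receive Cre. Those that are already motile might encounter or internalise more vesicles. To explain the whole effect, conversion would have to strongly favour a subpopulation that was already at least twice as fast. Nothing you describe points to such a split in T47D, a generally slow, epithelial line. Even if it existed, it would change the explanation for the association without removing it. Red cells may also have taken up vesicles without recombining, but that would tend to dilute a real effect of uptake.

You could conclude that T47D cells that received functional vesicle-borne Cre, or descend from cells that did, migrate about twice as fast as unconverted neighbours in the same environment, consistently across six mice. That is a sound association, and it supports the idea that MDA-MB-231 vesicles promote migration. To claim that the vesicles cause the increase, you would need an intervention, such as reducing donor vesicle release and seeing whether movement falls across the whole reporter population.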